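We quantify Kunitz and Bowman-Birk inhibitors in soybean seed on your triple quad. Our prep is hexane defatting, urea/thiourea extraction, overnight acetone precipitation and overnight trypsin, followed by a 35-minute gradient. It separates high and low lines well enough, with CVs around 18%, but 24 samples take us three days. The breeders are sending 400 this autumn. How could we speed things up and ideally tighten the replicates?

I would drop the acetone precipitation, move to 96-well plates and shorten the gradient. Precipitation costs a night, and redissolving pellets is a likely source of your scatter.

Mill finely and extract 20 mg in 1 mL of 1% sodium deoxycholate, 100 mM Tris pH 8.5 and 10 mM TCEP. Heat at 95 °C for 10 minutes, spin, and sample beneath any fat, which should make hexane unnecessary. Alkylate with 25 mM iodoacetamide for 30 minutes in the dark. Thorough reduction matters because both targets inhibit trypsin, and Bowman-Birk has seven disulfides.

Digest about 50 µg of protein overnight at 1:25, adding heavy peptides if you don't already. Acidify to 1% formic acid, spin out the deoxycholate and filter. An 8 to 10 minute scheduled MRM gradient should handle two or three peptides per inhibitor. That is about a plate a day, so allow two weeks for 400 with controls and repeats.

First compare both methods on a dozen lines spanning your range, and try a four-hour digest in case it already plateaus. Randomise lines across plates, with three QC flour extractions on each, aiming for CVs near 10%.

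If scatter persists, compare repeat injections, digests and extractions to locate it. If recovery falls, keep your urea extraction and replace precipitation with SP3 bead cleanup.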